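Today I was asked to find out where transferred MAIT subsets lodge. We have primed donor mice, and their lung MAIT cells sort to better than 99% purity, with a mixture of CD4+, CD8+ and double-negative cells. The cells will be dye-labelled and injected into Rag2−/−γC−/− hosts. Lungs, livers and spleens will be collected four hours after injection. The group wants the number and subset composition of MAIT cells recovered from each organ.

With these hosts, I should consider whether sorting is enough. When a graft grows for a couple of weeks, a trace of conventional T cells can become about a tenth of it. For that design I would give anti-CD4 and anti-CD8 briefly in the first week, which clears the contaminants while largely preserving the eventual MAIT frequency and subset mix.

Here, though, the tissues come out at four hours. Contaminants have no time to outgrow anything, so the sort purity is a fair description of the graft. Nor could I assume that antibodies would spare the subsets so soon, because their preservation applies to a population that has since expanded. I will do an ordinary transfer without depletion.

1. I will sort live CD45+ CD3+ MR1–5-OP-RU tetramer+ cells and rerun a sample to document purity.
2. After labelling, I will check viability and record the subset split of the suspension actually injected.
3. I will give each host the same number of cells intravenously, staggering injections so that every mouse has the same interval. An uninjected host will define background.
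4. Just before collection, I will label circulating cells with intravenous fluorescent anti-CD45, since cells in lung vessels could otherwise pass for cells in the tissue.
5. I will process each organ consistently across mice, add counting beads, and gate live, dye-positive, tetramer-positive cells before separating them by CD4 and CD8.
6. I will report absolute recovery and divide each subset's share in an organ by its share in the input. Recovery may be low, so I will acquire whole samples and show event counts.

A ratio above one will indicate relative enrichment of that subset at that site. I can book the sorter and proceed as planned.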